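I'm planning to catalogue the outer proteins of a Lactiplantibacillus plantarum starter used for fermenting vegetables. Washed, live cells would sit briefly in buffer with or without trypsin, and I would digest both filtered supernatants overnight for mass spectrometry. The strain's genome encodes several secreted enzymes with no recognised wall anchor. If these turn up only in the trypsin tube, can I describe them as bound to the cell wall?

**Best answer:** Those enzymes without anchors are the ones to watch, because your control is supposed to account for their secretion. In live Salmonella enterica given a short trypsin treatment, secreted proteins such as FlgM show up only in the treated sample, even when the control is digested overnight. That finding cannot simply be transferred to your organism and its export routes. If the same happens, though, subtraction would label your enzymes wall-bound whether they are or not.

Pick out the proteins your strain is known to secrete and inspect them in both unsubtracted lists. Also look at elongation factor Tu and ribosomal proteins for signs of lysis. Where secreted proteins come through at similar levels, apply the control to them as usual. If neither tube contains them, establish that the strain secretes them before reading anything into it.

If they occur only with trypsin, write "protease-dependent recovery" in your catalogue. You will have shown that the starter makes them. Reserve "wall-bound" for candidates confirmed another way, such as by immunofluorescence of intact cells.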